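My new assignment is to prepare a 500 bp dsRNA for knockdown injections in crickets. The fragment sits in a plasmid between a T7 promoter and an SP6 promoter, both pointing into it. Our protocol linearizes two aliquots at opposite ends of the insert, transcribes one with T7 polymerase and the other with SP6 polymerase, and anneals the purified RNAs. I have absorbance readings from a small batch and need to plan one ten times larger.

Do these inward-facing promoters call for a rebuild? They cost severalfold in yield when both fire on the same DNA in vitro, probably because polymerases meet head-on. In that case I would use outward-facing promoters, each with its own target copy. Here, however, each tube contains one polymerase, which recognizes only its own promoter. All transcription on a template runs one way, so there is no opposing traffic to remove. I will keep the plasmid, scale both reactions from the small batch, anneal equimolar amounts, and check the duplex on a native gel.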